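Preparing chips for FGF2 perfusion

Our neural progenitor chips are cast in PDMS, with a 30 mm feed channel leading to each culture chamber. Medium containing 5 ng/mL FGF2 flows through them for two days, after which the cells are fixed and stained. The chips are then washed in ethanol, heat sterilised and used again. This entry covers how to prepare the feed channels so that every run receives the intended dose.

1. In a fume hood, dissolve 71 mg Lipidure-CM5206 (MPC polymer) in 1 mL ethanol plus 9 mL chloroform, giving 0.5 wt%. Never substitute pure ethanol, which can leave walls binding protein like bare PDMS. Chloroform probably anchors the polymer by swelling the walls, and the blocking withstands ethanol and heat.
2. Briefly fill and empty the bonded feed channels using glass and PTFE, which resist chloroform. Avoid cell attachment surfaces.
3. Dry to constant mass, because chloroform harms cells, then sterilise and rinse.
4. Measure outlet FGF2, because the limited evidence concerns albumin.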